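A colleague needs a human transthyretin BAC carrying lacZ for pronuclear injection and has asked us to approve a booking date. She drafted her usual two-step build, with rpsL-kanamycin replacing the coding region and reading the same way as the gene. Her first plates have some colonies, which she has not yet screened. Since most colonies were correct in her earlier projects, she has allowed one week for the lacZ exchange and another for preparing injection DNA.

Hold the booking and rebuild with the cassette opposing the gene. At human transthyretin, her orientation fails to give stable intermediates, so these plates may hold nothing usable, whatever her success elsewhere. Even a temporary cassette with its own promoter must be propagated in E. coli. She should exchange the primers' cassette-binding segments, verify both junctions, and retransform. Set the date once a clone keeps its digest and streptomycin sensitivity after regrowth. The lacZ insert still follows the gene's direction. The evidence covers only this locus, so at untested ones she should try both orientations.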